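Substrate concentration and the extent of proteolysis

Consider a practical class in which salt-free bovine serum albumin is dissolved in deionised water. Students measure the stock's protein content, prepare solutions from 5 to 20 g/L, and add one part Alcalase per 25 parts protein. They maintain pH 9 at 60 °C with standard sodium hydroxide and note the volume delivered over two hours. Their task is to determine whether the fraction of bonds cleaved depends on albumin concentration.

Before interpreting a dilution series, ask what else was diluted. Whole citrated plasma brings along small solutes that can depress measured hydrolysis at every concentration and create a misleading trend. To study its proteins, one first dialyses it and measures protein again. This albumin is already salt-free and is dissolved in deionised water, so that source of error is absent and the ordinary calculation applies.

For each vessel, find the percentage degree of hydrolysis from 100 × V × N / (m × α × h). Here V is the millilitres of base delivered after enzyme addition, N is its normality, and m is the grams of albumin. The dissociation factor α is 0.992 under these conditions, and h is the peptide bond content of albumin in meq/g.

Plot replicate values against concentration. A change that clearly exceeds experimental scatter can be read as a concentration effect, although the plot alone does not establish its mechanism. A level plot indicates similar fractions of bonds cleaved, but the peptide sizes may still differ.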